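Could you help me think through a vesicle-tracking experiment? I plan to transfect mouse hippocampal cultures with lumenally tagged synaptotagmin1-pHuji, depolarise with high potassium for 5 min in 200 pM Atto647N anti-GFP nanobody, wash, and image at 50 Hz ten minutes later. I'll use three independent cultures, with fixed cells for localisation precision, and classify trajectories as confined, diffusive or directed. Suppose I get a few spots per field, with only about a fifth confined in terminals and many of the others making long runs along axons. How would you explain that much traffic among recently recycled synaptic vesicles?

The explanation depends first on what the nanobody can bind. Although pHuji is used like pHluorin, it is a red protein derived from mApple, in the coral DsRed lineage, whereas pHluorin is a variant of jellyfish GFP. The two share a fold but have very different surfaces, and standard anti-GFP nanobodies do not recognise DsRed derivatives. These neurons therefore offer no specific target, and depolarisation will not concentrate the label in recycling vesicles.

That makes nonspecific uptake decisive, where it would normally be a minor background. At 200 pM, a vesicle lumen roughly 30 nm across would trap a nanobody by chance only about twice in a million endocytic events. Larger endosomes, including those formed by bulk endocytosis during strong depolarisation, capture far more fluid, and the hydrophobic Atto647N can promote adsorption to membranes followed by internalisation. These routes could readily supply a few spots per field. Endosomes also undergo motor-driven transport along axons, which would explain the long runs and weak preference for terminals.

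Real synaptic vesicles do travel between boutons, but most recently recycled ones should still be within terminals after ten minutes. Exchange would have to be exceptionally extensive to leave only a fifth confined there, and it would not explain how they became labelled. Fixed cells establish localisation precision without identifying the spots.

The likeliest reading is that the moving spots are nonspecifically labelled endosomes or other carriers, so the result says nothing reliable about recycled synaptic vesicle traffic. The remedy is to use synaptotagmin1-pHluorin with this nanobody, or to keep pHuji and use a binder verified to recognise it. Untransfected cultures should be labelled in parallel. With the present pairing they should show much the same spots, whereas a matched pairing should give transfection-dependent, stimulation-enhanced labelling concentrated in boutons.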